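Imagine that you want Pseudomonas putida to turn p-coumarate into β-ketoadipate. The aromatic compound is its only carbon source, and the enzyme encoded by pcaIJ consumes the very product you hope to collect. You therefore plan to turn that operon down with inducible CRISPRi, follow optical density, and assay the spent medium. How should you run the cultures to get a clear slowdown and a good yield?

Let the cells start growing before you induce. Most of us would put IPTG in the starting medium, but here that gives more biomass, less β-ketoadipate and, in microplates, a minimum growth rate nearly twice as high.

So put dCas9 under the strong 1K promoter and inoculate without inducer, alongside uninduced and non-targeting controls. Use 20 mM p-coumarate in microplates or 40 mM in flasks. As exponential growth begins, add IPTG to 0.25 mM. Your cue is a plate OD600 reading near 0.05, or a flask creeping from 0.10 to 0.12.

Give the plates about seven more hours, then compare sliding-window growth rates with those of controls at similar density. Final OD will mislead you, because the wells eventually catch up. Measure yield when the substrate is gone.

Why should timing matter? Perhaps induction during lag favors weakly repressed cells, though that idea is untested. The lower minimum might also reflect dwindling substrate, low oxygen or acid. The extra product is there regardless, so induce in early exponential phase.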